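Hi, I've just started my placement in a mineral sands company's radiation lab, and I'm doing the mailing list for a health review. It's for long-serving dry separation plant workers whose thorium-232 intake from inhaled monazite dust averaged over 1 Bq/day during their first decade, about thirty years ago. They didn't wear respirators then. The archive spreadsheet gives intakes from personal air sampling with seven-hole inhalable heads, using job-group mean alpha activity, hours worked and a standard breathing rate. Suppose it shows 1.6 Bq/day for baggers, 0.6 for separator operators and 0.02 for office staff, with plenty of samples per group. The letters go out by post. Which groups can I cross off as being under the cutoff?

Before we cross anyone off, let's see how wrong each figure would have to be. Baggers are already over the line. Office staff would need a fiftyfold underestimate, but separator operators need only a factor of about 1.7. Plenty of samples makes a mean precise, but does nothing about an error shared by every sample.

What we're trusting most is that the filter collected what a worker breathed in. The word inhalable suggests so, yet seven-hole heads tend to undercollect coarse particles, depending on air movement and orientation, and dust caught on the head never gets counted on the filter. Dry separation can throw off coarse, dense monazite dust close to the worker. Alpha particles can also be absorbed within the grains or the deposit, lowering the count further unless that was corrected. Together these could plausibly produce a twofold shortfall, taking our operators to 1.2 Bq/day with nothing odd showing in the spreadsheet.

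Could we argue that coarse dust hardly reaches the deep lung? That matters for dose, but our cutoff is intake, so it still counts. There were no respirators to provide a margin either. Gross alpha activity includes thorium's decay products, but converting it to thorium-232 is routine, and we have no reason to think that was skipped. A standard breathing rate and a group mean both hide individual differences, which gives us no extra comfort about someone at 0.6.

For the office, even a severalfold sampling error combined with those differences leaves us far below 1 Bq/day. People working away from the dust sources are also less exposed to the coarse particles that cause the trouble.

Cross off only the office staff, and send letters to both baggers and separator operators. I'm confident about the office group. We haven't shown that operators exceeded the cutoff, but the risk that the old sampling understated their intake enough is substantial, so note for your supervisor that this is why they stay on the list.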